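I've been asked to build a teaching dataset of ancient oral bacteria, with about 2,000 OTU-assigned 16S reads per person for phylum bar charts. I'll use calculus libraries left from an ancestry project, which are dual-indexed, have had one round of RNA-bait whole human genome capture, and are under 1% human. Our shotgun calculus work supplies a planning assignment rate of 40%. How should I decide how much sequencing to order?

The obvious fear is that human DNA will crowd out the bacteria, but at under 1% it takes up almost none of the run.

What bothers me more is that my only yield figure belongs to material prepared another way. Yield depends both on how many candidates are found and on how many pass identification. An extra processing step can alter the second without touching the first, so an abundance of candidates doesn't justify borrowing the figure.

My candidates are reads that align to a 16S database, and the stricter test is OTU picking. At 40%, I would order enough for 5,000 candidates each, and probably hand the class half the data I promised.

That direction and size have to be known, since I couldn't derive them. Whole human genome capture can roughly halve the assigned fraction in calculus, even while the 16S proportion holds and human fragments get longer. Nobody knows why. The surviving reads give similar phylum proportions, so the bar charts remain a sensible aim.

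I'll start with a captured-to-shotgun ratio of 0.5. Then 10,000 16S reads × 0.4 × 0.5 gives 2,000 assigned, which means twice the shotgun depth. As that ratio rests on limited evidence, I'll first sequence several libraries before and after capture, check duplication, and size the order from my own ratio.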